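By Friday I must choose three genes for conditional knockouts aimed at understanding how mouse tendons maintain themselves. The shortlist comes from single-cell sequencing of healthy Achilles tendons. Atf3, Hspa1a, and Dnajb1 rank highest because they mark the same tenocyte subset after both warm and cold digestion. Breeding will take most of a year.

My ranking assumes this subset exists before digestion. Yet even chilled cells can mount heat shock and cold-specific responses, so both protocols might create it. Evidence from other tissue is thin, and I should check tendon before breeding.

I will request a dark, 30-minute digest with 10 mM 4-thiouridine, an unlabeled digest, and, if feasible, homogenized tendons from mice labeled equally long. After iodoacetamide treatment, T-to-C conversions per sequenced T will measure new synthesis. Candidates labeled far above both controls lose priority as likely preparation responses. Friday's list stays provisional.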